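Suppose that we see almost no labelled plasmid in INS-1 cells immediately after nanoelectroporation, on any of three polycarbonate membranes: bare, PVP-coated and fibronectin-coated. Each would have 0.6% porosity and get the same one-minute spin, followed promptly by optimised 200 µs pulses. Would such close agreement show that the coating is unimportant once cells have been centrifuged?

Best answer: All three arms ask for a tight fit moments after forced contact. If none of the materials in a comparison takes hold that quickly, they will fail alike, and their agreement says nothing about one that does. Your cells would probably be poorly sealed over the pores in every arm, so you would discard the very variable that could fix the experiment.

Surface chemistry still matters after centrifugation. Bare, polyvinylpyrrolidone (PVP) and fibronectin surfaces all happen to deliver very little to INS-1 cells on this timescale, while alumina delivers dramatically more, probably owing to better initial adhesion. Add a fourth arm, coated with about 12 nm of alumina by atomic layer deposition at 90 °C. Give it the same spin, delay and pulses, and judge the other three against it before concluding anything about coatings.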